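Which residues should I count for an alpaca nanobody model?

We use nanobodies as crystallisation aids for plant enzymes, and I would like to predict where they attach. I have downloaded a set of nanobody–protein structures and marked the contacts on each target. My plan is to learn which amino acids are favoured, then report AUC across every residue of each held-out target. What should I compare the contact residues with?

Compare them with all other target residues, however deeply buried. Using pseudocounts, take log(contact frequency/non-contact frequency) per amino acid, then add up these values around each position, weighting by 1 − 0.8d/k for Cα distances d up to a tuned radius k.

Your metric rewards telling outside from inside, and these sums do that through composition. A surface-only reference discards much of this ability, and adding accessibility later is unlikely to repair it completely. This advice comes from general antibody prediction, so confirm it for nanobodies by trying both references on identical homology-split folds.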